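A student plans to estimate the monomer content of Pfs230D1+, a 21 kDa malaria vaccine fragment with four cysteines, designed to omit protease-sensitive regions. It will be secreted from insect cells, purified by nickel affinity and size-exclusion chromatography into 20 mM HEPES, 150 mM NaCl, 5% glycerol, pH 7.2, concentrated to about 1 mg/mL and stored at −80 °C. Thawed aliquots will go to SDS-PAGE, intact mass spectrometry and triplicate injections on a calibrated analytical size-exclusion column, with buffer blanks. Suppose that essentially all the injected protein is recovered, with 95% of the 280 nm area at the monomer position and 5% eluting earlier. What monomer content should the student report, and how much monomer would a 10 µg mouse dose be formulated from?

Let's follow the protein through its handling. Nickel traces could encourage cysteine oxidation or tag-mediated association, but preparative size exclusion removes free metal and most existing oligomers. Concentration and freezing could create new aggregates, although 1 mg/mL in HEPES, salt and glycerol is mild. Since we analyse thawed aliquots, that damage is already counted.

Could the column flatter us by trapping aggregates? That would need appreciable missing protein, and recovery is essentially complete. Dilution might separate weak reversible oligomers, but we have no sign of those, and the dose will be diluted too. HEPES and glycerol contribute little at 280 nm, and the blanks cover them.

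Could the monomer peak hide clipped or wrongly disulfide-linked protein? Size exclusion alone could miss either, but the design makes substantial clipping unlikely. Intact mass and reducing and non-reducing gels will check for cleavage and covalent dimers, although monomeric size does not itself prove native folding.

We should report 95% monomer by size-exclusion area at 280 nm, with 5% higher-molecular-weight species. Because monomer and oligomers absorb about equally per unit mass, a 10 µg dose would be formulated from about 9.5 µg of monomer and 0.5 µg of larger species.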